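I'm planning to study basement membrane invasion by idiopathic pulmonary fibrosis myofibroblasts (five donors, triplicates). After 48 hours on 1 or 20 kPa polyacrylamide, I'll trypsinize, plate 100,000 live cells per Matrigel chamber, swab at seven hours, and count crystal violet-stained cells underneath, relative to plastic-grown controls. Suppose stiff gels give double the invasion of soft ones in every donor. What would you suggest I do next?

Let's write the comparison as stiff over plastic, divided by soft over plastic. Within each donor the plastic term cancels, leaving equal numbers of live cells facing the same barrier, with different mechanical histories.

Does the barrier cancel too? Matrigel is softer and less crosslinked than native basement membrane, so it could favour a way of moving that works less well in lung. That limits how far we carry the exact twofold figure. But both groups meet the same laminin and collagen IV matrix, so they can only behave differently if conditioning has changed the cells. Its artificial nature doesn't undermine that finding, and we have no particular reason to expect a reversal on native matrix.

What else travels with the cells? Stiff gels can promote proliferation, but we recount at plating, and doubling the signal would take an entire extra division in seven hours. That is implausible for primary lung fibroblasts.

Attachment and general motility needn't cancel, because a cell must grip, cross the gel and pass through a pore to be counted. Attachment alone would need roughly half the soft-grown cells to fail where stiff-grown cells succeed, which is unlikely for viable fibroblasts on Matrigel. Faster movement could well contribute, although that would be part of how stiffness increases invasion.

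So we would accept that stiff conditioning increases invasion in this assay and go after the mechanism. We would run uncoated inserts alongside to see how much is general migration, then test blocking antibodies against α6 and β1 integrins and a broad metalloproteinase inhibitor during the seven hours. Separately, we would inhibit ROCK during conditioning and wash it out before plating. We are looking for a treatment that shrinks the stiff-to-soft ratio, rather than lowering both groups equally, and we would confirm that target by knockdown.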